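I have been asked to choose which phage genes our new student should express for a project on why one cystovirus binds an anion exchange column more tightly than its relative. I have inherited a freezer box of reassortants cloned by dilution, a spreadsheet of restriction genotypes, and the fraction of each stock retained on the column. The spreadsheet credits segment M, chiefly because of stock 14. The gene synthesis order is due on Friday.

My gene list is only as good as the assignment to M, and that rests on a few cutting sites in one stock. Stock 14 could have had several founders, with a second reassortant supplying the bound particles. Or it could carry a surface protein mutation, in which case genes ordered from the parental sequence would lack the very change that matters.

So I need sequence before I need constructs. I will submit every segment from the passage that went on the column, plus both parents from our freezer. I will search the reads for runs of sites showing both alleles and list all amino acid differences.

Retention is additive, so I can estimate the contaminating share needed as (observed − low)/(high − low), using the parents' retained fractions and the lower confidence bound for stock 14. I can dismiss mixture only if that clearly exceeds what our typing detects in known parental blends.

I will also replaque the stock, then type several subclones and run them over the column with an independent reassortant. The order waits until binding tracks M in those.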